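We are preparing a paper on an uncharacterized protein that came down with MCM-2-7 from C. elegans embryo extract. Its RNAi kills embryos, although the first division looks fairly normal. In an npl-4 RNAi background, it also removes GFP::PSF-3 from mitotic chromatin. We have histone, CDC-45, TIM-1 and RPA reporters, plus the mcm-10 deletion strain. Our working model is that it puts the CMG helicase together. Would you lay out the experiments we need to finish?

Your model needs a direct test first. An activation defect can also clear CMG from mitotic chromatin, as happens with SLD-2 depletion. Steps 2 to 4 distinguish the alternatives.

1. Deplete your protein in the PSF-3 and histone strain without npl-4 RNAi. Alongside it, run untreated embryos, cdc-45 or dnsn-1 RNAi for defective assembly, and the mcm-10 deletion for delayed activation.
2. Find the female pronucleus by the polar body and film from the end of meiosis II through decondensation. Pronuclear migration is too late. Unwinding normally opens these chromosomes quickly, so either defect prolongs condensation and exposes bound proteins.
3. Measure the time to decondensation and the ratio of chromosomal to nucleoplasmic PSF-3. Derive thresholds from the controls.
4. Make the call. Delay without bound PSF-3 means failed assembly, if licensing and nuclear PSF-3 are normal. Delay with persistent PSF-3 suggests failed activation, and CDC-45 should then be confirmed on the chromosomes.
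5. If nothing changes, consider weak RNAi. Tag the endogenous gene with GFP, apply GFP RNAi, verify signal loss, and use mCherry reporters. Check those tags, as mCherry may partly impair CDC-45.
6. Test redundancy in the mcm-10 deletion. Removing a partly redundant activator should extend the delay while CMG still accumulates. Follow embryos to the two-cell stage, since segregation may fail only in the faster-cycling AB cell.
7. Corroborate an activation call. A short EdU pulse should show reduced early synthesis, though failed assembly does that too. With a strong block, TIM-1 should not accumulate on the condensed chromosomes and RPA foci should be scarce. Use rnr-1 RNAi, which stalls active forks, as a positive control for foci.
8. Ask whether your protein needs CDC-45 or GINS to bind chromatin. Known activators require assembled CMG, whereas DNSN-1 binds without CDC-45. You may need to delay activation to catch transient binding.

If the protein proves essential for assembly, state in the paper that these experiments cannot reveal an additional role in activation.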